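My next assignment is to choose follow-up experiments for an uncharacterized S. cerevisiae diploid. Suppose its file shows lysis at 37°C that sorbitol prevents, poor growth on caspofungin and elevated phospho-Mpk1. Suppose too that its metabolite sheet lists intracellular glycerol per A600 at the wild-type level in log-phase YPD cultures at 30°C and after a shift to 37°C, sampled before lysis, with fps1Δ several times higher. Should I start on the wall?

This combination can mislead when a cell cannot release its glycerol. That is what produces it in the rgc1Δ rgc2Δ diploid of S288c, so I would not trust the three phenotypes by themselves.

Here, though, the metabolite sheet answers the question. My mutant matches wild type at both temperatures, and the high fps1Δ reading shows that the assay can detect accumulation. There is no excess to remove, so I have no reason to construct a gpd1Δ gpd2Δ derivative or run export assays. Wall and signaling defects are the right leads.

First I will restore the wild-type gene and check that the phenotypes disappear. Next I will compare glucan, mannan and chitin contents with those of the parent and follow Zymolyase lysis, which tells me how digestible the wall is. Then I will test genetic interactions with wall synthesis genes and the Pkc1–Mpk1 pathway, to help distinguish a construction fault from a regulatory one.

I will begin the complementation now and grow cells for wall analysis alongside it.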